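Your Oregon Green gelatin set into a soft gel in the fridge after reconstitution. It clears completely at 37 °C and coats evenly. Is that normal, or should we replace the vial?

That's normal, so keep the vial. Gelatin sets in the cold and melts on warming, and the labelled form behaves the same way, especially at stock concentration. Clearing completely and coating evenly are just what you want to see.

For routine use:

1. Warm the stock at 37 °C until fully liquid and mix gently before pipetting, because partly melted gelatin gives an unreliable concentration.
2. Dilute it in warm PBS, typically to 0.1 to 0.2 mg/mL, and keep it warm while coating.
3. Store it in the dark, with a working aliquot at 4 °C and the rest in small aliquots at −20 °C to avoid repeated warming.

If you ever get bright specks in the coating, spin the warm solution for a few minutes in a microfuge at room temperature and use the supernatant. I'd only replace it if it stayed cloudy when warm or showed microbial growth.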